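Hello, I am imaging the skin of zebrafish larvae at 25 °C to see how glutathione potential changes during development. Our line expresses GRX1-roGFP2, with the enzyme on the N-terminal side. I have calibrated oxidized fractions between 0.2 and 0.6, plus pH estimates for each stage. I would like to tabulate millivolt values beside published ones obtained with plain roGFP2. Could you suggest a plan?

Your oxidized fractions arise as the sensor's disulfide equilibrates with glutathione, so they depend on that protein's midpoint. Attached glutaredoxin, despite being a catalyst, can alter the disulfide's stability. Use about −290 mV for your fusion, since plain roGFP2's customary −280 mV would make your larvae appear about 10 mV too oxidizing. For each fraction x, calculate E = −290 + 12.85 ln[x/(1 − x)] − 59.16 × (pH − 7). Leave the published free-sensor values on their own midpoint. Evidence for this shift is limited, so titrate both proteins together if you can.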